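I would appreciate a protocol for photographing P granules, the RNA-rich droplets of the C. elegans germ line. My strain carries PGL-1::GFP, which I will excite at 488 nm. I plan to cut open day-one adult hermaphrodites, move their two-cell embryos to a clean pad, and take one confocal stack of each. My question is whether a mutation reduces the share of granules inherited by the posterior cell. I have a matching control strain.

Most people would mount the embryos alive and image them directly, and that is the right choice here.

The time to reconsider is when a reporter overlaps the intestine. In day-one adult C. elegans hermaphrodites, gut granules fluoresce under 488 and 561 nm light, and brief fixation in 95°C water removes most of that visible background. PGL-1 fusions keep their position in such adults, but some other reporters do not. That is why work near the adult gut calls for a comparison of live and heated animals at identical settings.

You are moving two-cell embryos away from their mothers. They have not yet made an intestine, and the maternal gut stays behind in the dissection drop. The background that heating would remove is absent from your sample, so follow the ordinary procedure.

1. Raise the mutant and control at the same temperature, and pick day-one adults from well-fed plates.
2. Cut the adults open in egg buffer to release the embryos.
3. Transfer young embryos to a thin agarose pad and lower a coverslip gently. Work with a few at a time, because they divide quickly.
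4. Choose embryos at the same point in the two-cell stage. Use transmitted light to identify the posterior cell, which is the smaller one.
5. Collect a fast stack through the whole embryo at 488 nm. Use low laser power, avoid saturation and keep the settings identical for both strains.
6. With the genotypes hidden, detect granules by one threshold rule and assign each to a cell.
7. Divide the number in the posterior cell by the total for that embryo. Compare these fractions between strains, using embryos from several mothers.

Go ahead with live embryos, and spend your microscope time collecting well-staged ones.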